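Comparing a mutant worm with wild type is meant to reveal what one gene does. Yet the stock-center ceh-17 mutant sleeps roughly normal amounts around moulting, and shows its deficit only after outcrossing, possibly because a stray fln-2 mutation hides it. My note: a comparison tests everything a stock has inherited, including what nobody chose.

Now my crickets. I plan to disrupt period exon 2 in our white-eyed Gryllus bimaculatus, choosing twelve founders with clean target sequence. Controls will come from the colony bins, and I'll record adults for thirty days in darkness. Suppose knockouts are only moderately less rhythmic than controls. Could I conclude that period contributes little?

I'd be trusting a stock chosen for eye colour to have a normal clock. Any old defect would enter my estimate, as the worm's background does, though here it would spoil the controls. This strain can carry a large period deletion that removes exon 2. Homozygotes resemble knockouts, so any among my controls would shrink the difference.

So no, not yet. My sequencing would pass carriers, because only their intact chromosome amplifies. I'll amplify exons 1, 2 and 3 beside an unlinked control, treating repeated loss of 2 and 3 as a possible genotype. Then I'll measure exon 2 by quantitative PCR against a single-copy autosomal gene. Carriers should give about 0.5, and I'll breed both groups only from founders near 1.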